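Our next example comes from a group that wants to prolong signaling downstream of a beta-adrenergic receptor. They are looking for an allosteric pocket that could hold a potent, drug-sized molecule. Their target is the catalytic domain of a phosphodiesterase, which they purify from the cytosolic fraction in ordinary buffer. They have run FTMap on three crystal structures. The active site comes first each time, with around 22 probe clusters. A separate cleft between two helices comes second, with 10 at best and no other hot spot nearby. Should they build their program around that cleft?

On this evidence they should not. The standard FTMap test asks for a main hot spot of at least 16 clusters, and the cleft falls well short.

Some of you will want to rescue it because it came second. That would be sensible for a pocket within a GPCR's helical bundle or on its intracellular face. There, good allosteric sites often score below 16, probably in part because orthosteric and lipid sites soak up probes, and so we shortlist the top three from FTMap and FTSite.

But look at what was actually mapped. This domain comes out of the cytosol in plain buffer. The receptor merely sits upstream and never entered the calculation. We have a soluble protein, exactly the kind for which the benchmark was established.

So we read the numbers in the normal way. The active site meets the strength requirement. The cleft misses it in all three structures and has no neighboring hot spot for a ligand to reach. It might bind a fragment weakly, but the group should give it low priority.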